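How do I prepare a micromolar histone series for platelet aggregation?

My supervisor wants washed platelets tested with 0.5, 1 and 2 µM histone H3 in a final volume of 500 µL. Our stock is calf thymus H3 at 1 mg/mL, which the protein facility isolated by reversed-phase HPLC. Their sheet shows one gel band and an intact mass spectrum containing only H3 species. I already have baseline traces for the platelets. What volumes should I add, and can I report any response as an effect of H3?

The standard method is to convert with H3's molecular mass and name the response after H3, and its weak point is that a thymus preparation may contain other histones. That becomes serious with the commercial arginine-rich fraction, type VIII-S. Although often called H3, it appears to be largely H4 and H2 variants. Only one laboratory's evidence supports that ranking, so users should check their own lot by LC-MS/MS plus a gel or blot, and report doses by mass as mixed core histones.

Your stock, however, was individually purified, and its identity and purity have already been checked. Coming from calf thymus does not make it a mixture. Go ahead with the normal conversion.

1. Work out the stock molarity. A 1 mg/mL solution contains 1,000 mg/L, and dividing by 15.3 kDa gives about 65.4 µM.

2. Calculate each addition as the target concentration times the final volume, divided by the stock concentration. For 0.5, 1 and 2 µM in 500 µL, you need about 3.8, 7.7 and 15.3 µL.

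3. Top up the smaller additions to 15.3 µL with stock buffer, and add each to 484.7 µL of platelet suspension. Every cuvette then has the same platelet count and buffer content.

4. Run a control with 15.3 µL of buffer alone, and use your routine agonist in another cuvette to confirm that the platelets respond.

5. Record all traces for the same length of time, compare each dose with the buffer control, and repeat with independent platelet preparations.

6. Describe the reagent as HPLC-purified calf thymus H3, citing the facility's batch number and purity data.

So yes, you can report a reproducible response above the control as an effect of H3 at the stated molarity. The sheet you have already answers the composition question.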